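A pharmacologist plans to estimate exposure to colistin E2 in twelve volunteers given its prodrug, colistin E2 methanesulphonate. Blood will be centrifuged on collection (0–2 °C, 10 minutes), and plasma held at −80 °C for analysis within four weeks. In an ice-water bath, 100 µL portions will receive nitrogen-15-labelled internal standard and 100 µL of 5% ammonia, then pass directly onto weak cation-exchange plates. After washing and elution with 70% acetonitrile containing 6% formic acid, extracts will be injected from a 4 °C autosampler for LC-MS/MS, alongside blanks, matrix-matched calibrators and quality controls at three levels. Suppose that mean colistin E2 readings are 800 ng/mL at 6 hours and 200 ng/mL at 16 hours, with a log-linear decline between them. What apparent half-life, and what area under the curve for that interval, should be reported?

The main concern is that methanesulphonate can hydrolyse to colistin E2 after collection. Neither the labelled standard nor controls containing only colistin E2 would reveal this. However, cold centrifugation, a few weeks at −80 °C and brief exposure to ammonia on ice leave little opportunity for conversion.

The acidic eluent could also hydrolyse any prodrug reaching the extract. The anionic prodrug should largely wash through the cation exchanger before acid is applied, although some partly hydrolysed forms may be retained. Prodrug also clears faster than colistin in people with normal kidneys, so relatively little should remain at 6–16 hours. Even if 10% of the 6-hour reading were artefactual, the half-life would shift by only about 8% and the area by about 6%. The readings can reasonably be used as they stand.

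A fall from 800 to 200 ng/mL is two halvings in 10 hours, giving a rate constant of 0.139 per hour and an apparent half-life of 5.0 hours. The log-linear area is (800 − 200)/0.1386, so the AUC from 6 to 16 hours is about 4,330 ng·h/mL, or 4.33 mg·h/L. Both should be reported as values derived from the mean concentration profile.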